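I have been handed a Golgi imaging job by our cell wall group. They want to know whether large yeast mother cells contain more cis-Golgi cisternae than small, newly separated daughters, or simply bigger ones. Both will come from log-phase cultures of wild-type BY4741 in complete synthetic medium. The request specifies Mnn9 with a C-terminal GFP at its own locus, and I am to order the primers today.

Is there any reason Mnn9 would report differently on these two groups? It is part of a mannosyltransferase complex and relies on retrograde transport for its position. In a mutant with faulty glycosylation or Golgi recycling, I would worry that the fusion might not be tolerated, or that enzyme loss would pass for missing cisternae. I would then look outside that pathway for a label.

But these mothers and daughters are the same wild-type strain in ordinary medium. Both processes are intact, so Mnn9 is suitable. I will do the job as requested.

1. I will order primers that place GFP and a selection cassette at the end of MNN9, removing the stop codon and keeping the fusion in frame.
2. I will transform BY4741, check both integration junctions by PCR and keep three independent clones. Each should grow like the parent and show scattered cytoplasmic puncta.
3. I will grow them to mid-log phase and image live cells. Mothers and daughters will share fields, and therefore exposure settings. The z-stacks must span whole cells and be fast enough that moving cisternae are not counted twice.
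4. I will identify mothers and daughters from a short bright-field series covering their separation, and outline them before looking at the fluorescence.
5. I will segment puncta in three dimensions with one set of parameters, recording number, apparent size and cell volume. Cisternae are near the resolution limit, so I will treat small size differences cautiously.
6. I will compare counts per cell, counts per unit volume and apparent sizes, using each independent culture as a replicate.

That will show whether the larger cells have more cisternae, detectably larger ones or both. The MNN9 primers can go on today's order.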